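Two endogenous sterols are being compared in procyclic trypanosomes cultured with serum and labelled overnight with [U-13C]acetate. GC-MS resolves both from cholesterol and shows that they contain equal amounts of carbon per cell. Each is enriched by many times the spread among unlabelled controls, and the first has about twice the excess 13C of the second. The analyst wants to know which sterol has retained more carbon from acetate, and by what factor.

Suppose a pool holds C moles of carbon at harvest, of which T came from tracer with 13C fraction p. The remainder has the natural fraction b. The measured fraction is then:

f = [pT + b(C − T)] / C.

Rearranging gives the excess and the retained tracer carbon:

e = f − b = (p − b)T / C, so T = eC / (p − b).

For a fixed T, the excess shrinks as C grows. This causes trouble when a large pool, such as fatty acids swollen by scavenging, is compared with a small one. Its excess can fall within control scatter despite equal incorporation, leaving only an upper bound and calling for 14C.

These two sterols have equal C, and both signals stand well clear of the scatter. Pool size therefore cancels:

T₁ / T₂ = e₁ / e₂.

Subtract each sterol's control value, take the ratio within each culture, and average across replicates. The direct reading holds: the first sterol has retained about twice as much acetate carbon, and the existing measurements are sufficient.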